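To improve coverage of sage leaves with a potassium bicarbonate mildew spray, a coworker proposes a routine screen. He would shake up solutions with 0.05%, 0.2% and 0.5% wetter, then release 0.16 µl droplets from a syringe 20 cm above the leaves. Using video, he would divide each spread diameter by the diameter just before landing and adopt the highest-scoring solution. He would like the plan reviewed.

The plan needs a bubble check and a direct measure of coverage. Shaking a surfactant solution can trap air, which makes a droplet wider and so reduces the score for a given footprint. When glyphosate is pipetted onto hairy Ageratum conyzoides leaves, this score declines between 0.25% and 0.75% organilicone surfactant, although final wetted area grows by around a tenth to a third. Whether bicarbonate on sage does the same is unsettled, but if so, he could reject his best spray.

He should film about 20 droplets each at 0.05% and 0.5%, inspect their interiors, and compare their diameters with (6V/π)^(1/3). For a liquid volume V of 0.16 µl, that is 0.674 mm. A mismatch without bubbles means checking the image scale and weighing a batch.

If bubbles appear, the first thing to try is stirring gently or omitting affected droplets, because bursts could enlarge footprints. If the working sprayer also makes bubbles, he should retain them and report area per microlitre.

He should then photograph settled footprints at equal weighed volume, height and elapsed time, and adopt the solution covering most sage.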